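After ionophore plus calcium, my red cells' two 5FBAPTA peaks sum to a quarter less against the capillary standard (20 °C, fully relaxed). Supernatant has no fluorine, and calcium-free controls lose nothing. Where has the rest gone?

Most likely it is still inside the cells, as calcium complex bound to protein, probably haemoglobin. Its signal broadens into the baseline at 20 °C, which would explain why you only lose area with calcium.

Wash in calcium-free saline, lyse by freezing and thawing, and record at 37 °C. Look for a broad peak near 7.3 ppm (P) alongside free (F, 0 ppm) and bound (B, 5.8 ppm), taking care that baseline correction preserves it. The assignment is indirect, so check that P restores the total and grows with calcium entry. The bound fraction is then (B + P)/(F + B + P).

If that doesn't close the gap, I'd consider three causes, in this order.

1. The cells have dehydrated. Calcium opens the Gardos channel, and losing KCl and water concentrates haemoglobin, which can slow the indicator's tumbling and favour protein binding. Repeat in about 90 mM KCl, replacing NaCl, or with a Gardos blocker such as 1 µM senicapoc. A raised MCHC would confirm shrinkage.
2. The ionophore has carried in paramagnetic metals. Manganese broadens the signal away, while ferrous iron shifts it tens of ppm. Your controls wouldn't show this if they contain EGTA or lack ionophore, or if the calcium stock is the source. Widen the spectral window, and use Chelex-treated buffer with high-purity calcium.
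3. Exchange between free and bound forms has spread signal into the baseline. This is less likely at 20 °C, but try fitting the lines and saturating the indicator with calcium, which should restore area lost this way.

To check recovery, lyse equal numbers of treated and control cells, dilute severalfold, add about 10 mM EDTA at pH 7.5 and run them without removing the membranes. Matching free peaks show that the indicator was only hidden. If the deficit remains, look for cells lost during handling.

Treat your 20 °C bound fraction as a probable lower bound.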